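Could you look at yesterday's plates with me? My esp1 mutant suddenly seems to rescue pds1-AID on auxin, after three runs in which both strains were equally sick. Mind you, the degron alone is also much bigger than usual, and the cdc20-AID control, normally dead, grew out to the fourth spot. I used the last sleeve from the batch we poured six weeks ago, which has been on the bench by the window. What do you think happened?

Most likely the auxin in those plates has broken down. IAA is light sensitive, and six weeks by a window is plenty. The giveaway is cdc20-AID growing to the fourth spot, which your esp1 mutation can't explain. With Pds1 only partly depleted, I wouldn't count this as rescue, and your three earlier runs stand.

Pour fresh plates, adding newly dissolved IAA at your usual concentration once the agar is about 55°C. Spot all three strains and an untagged parent on these, on solvent-only plates and on an old plate if any remain. In two or three days you'll have one of these outcomes:

- If cdc20-AID dies on fresh plates and both pds1-AID strains are equally sick again, it was the sleeve.
- If cdc20-AID still grows, restreak from the freezer in case of a mix-up, check your dilution and try another bottle of IAA.
- If the controls behave but the mutant still rescues, suspect a suppressor or loss of TIR1 function, and test independent isolates.

Keep the new plates in foil at 4°C and use them within about two weeks.

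If the mutant clearly outgrew the degron alone yesterday, also pour plates at a half, a fifth and a tenth of your usual dose. It might help when some Pds1 remains, and a titration would test that properly.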